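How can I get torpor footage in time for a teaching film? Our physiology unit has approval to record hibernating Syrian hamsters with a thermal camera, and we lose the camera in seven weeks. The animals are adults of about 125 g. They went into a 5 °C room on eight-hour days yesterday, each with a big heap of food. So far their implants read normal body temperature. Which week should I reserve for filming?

Food supply largely sets when Syrian hamsters hibernate, and that heap could mean waiting three months. Get approval for restriction first, since failed arousals can kill. Complete three weeks of cold with normal feeding, keeping weights at 115–135 g. Then remove hoards and give 10 g one day, 5 g the next and 3 g daily afterwards, with water throughout. Reserve weeks five and six. That timing rests on one laboratory and the food type is unclear, so pilot it, checking breathing daily under weight-loss and bout-length limits agreed with your veterinarian.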